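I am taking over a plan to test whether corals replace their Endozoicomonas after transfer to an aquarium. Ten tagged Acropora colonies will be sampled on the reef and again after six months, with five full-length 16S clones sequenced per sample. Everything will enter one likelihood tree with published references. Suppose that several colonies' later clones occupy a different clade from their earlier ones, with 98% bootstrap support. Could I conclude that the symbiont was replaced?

Differences between individual corals would be most people's first concern, but we will be resampling the same tagged colonies.

The weaker point is inferring a change of organism from a few draws of a gene that one organism may carry in several forms. Two small samples from an unchanged population can catch different forms. A tree will separate those confidently, because support measures how consistently the sequences differ and says nothing about whether they shared a cell.

Endozoicomonas can contain divergent 16S copies, and about a third of its sequences can lie outside the dominant type. With only five clones per sample, our before and after clades could be two genes of one persistent resident. I would then announce turnover that never occurred, so this result alone would not be enough.

I need individual copies from complete genomes or cloned isolates in the alignment. If a single strain contributes to both clades, their separation is no evidence of replacement. Using the blocks that repeatedly distinguish copies within strains, I will assign all our clones and references to types, leave out doubtful ones, and compare dates within a type. Samples left with too few clones will need more sequencing.

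Finally, I will add parsimony and Bayesian trees, because some two-thirds of splits can remain method-dependent. I will claim replacement, or a lineage specific to these hosts, only from clades of one copy type that persist in the strict consensus of all three trees.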